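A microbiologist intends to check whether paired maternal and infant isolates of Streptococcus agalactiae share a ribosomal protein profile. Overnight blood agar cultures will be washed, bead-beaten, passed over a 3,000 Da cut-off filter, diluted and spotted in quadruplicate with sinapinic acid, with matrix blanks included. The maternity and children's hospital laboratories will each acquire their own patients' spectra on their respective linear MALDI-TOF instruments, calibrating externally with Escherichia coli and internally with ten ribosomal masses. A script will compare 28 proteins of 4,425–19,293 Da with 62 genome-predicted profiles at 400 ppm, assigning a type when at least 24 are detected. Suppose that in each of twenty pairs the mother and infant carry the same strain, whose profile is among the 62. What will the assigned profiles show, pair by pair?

I'll follow the proteins from the culture onward. The same strain encodes the same ribosomal proteins in mother and infant, and they are abundant after overnight growth. Washing removes medium and blood proteins while the targets stay inside the cells. Bead-beating releases them, leaving some behind in unbroken cells and debris, which costs signal without changing mass. Even the smallest target, at 4,425 Da, is above the filter's cut-off, so the proteins stay in the retained fraction while salts and small molecules pass through. Some of the smallest could leak or stick to the membrane, and the largest may ionize weakly in sinapinic acid, but five of the 28 would have to disappear to prevent an assignment. With a cleaned extract and four spots, that should be uncommon. A missing discriminating peak could occasionally leave two profiles tied, but it would not create another variant's mass.

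Next come the spectrometers. All the mothers are measured on one instrument and all the infants on the other, so could an instrument difference masquerade as a strain difference? The 400 ppm window is about 1.8 Da at the bottom of the range and 7.7 Da at the top. Linear instruments can drift that far on external calibration alone, but the ten internal masses correct each spectrum against proteins in the same spot, and should bring the residual error within the window. Most distinguishing substitutions shift a mass by 14 Da or more, so a wrong type would need a large error landing on another listed variant. Differences in peak intensity matter little, because the script matches masses to fixed predictions.

I expect mother and infant to receive the same, correct profile in all or nearly all twenty pairs, with at most an occasional weak spectrum needing a repeat. Different pairs may also share a profile, since these types group related strains, so a match is consistent with transmission without proving it.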